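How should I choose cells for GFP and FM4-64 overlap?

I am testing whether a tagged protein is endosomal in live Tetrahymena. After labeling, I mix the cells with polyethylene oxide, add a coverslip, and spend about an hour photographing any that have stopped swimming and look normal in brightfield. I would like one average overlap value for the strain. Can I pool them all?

The hour under one coverslip is what stands out. Immobilized Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64. Affected cells become more common with time, particularly in polyethylene oxide, and may still look fine in brightfield.

Hide GFP and focus through each cell in the dye channel. Look for phagosome-sized bodies with smaller vesicles inside, distinguishing them from ordinary food vacuoles and normal posterior endosome clumps. Capture and quantify only cells with few or none, using a cutoff chosen beforehand. Reject affected cells whole, since their other trafficking may also be disturbed.

If these bodies held half the measured dye and lacked your protein, the dye's overlap score would halve. If they carried the protein, it could rise. Those are predictions, as the artifact has only been described qualitatively.

Watch a pilot slide to learn when affected cells become common, and replace later slides before then. Log rejections, then plot rejection rate and overlap against slide age. Your existing images can be screened too, although single planes may miss bodies at other depths.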